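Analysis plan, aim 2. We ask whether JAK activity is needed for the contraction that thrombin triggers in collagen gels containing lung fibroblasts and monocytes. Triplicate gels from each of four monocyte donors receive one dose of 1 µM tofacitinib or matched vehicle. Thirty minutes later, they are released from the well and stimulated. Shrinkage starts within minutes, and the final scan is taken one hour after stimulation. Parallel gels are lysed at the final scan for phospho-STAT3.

The single pretreatment will serve as the primary test. Addition time needs its own arms when gels sit for a day or two before contracting. In those cultures, an inhibitor given at casting can leave contraction intact even though a later dose would largely prevent it. Here, only ninety minutes separate dosing from the last measurement, and the drug arrives just before the response under study. There is no long lag to cover, so no delayed arm is planned.

For each gel, we will calculate percent contraction as 100 × (area before release − final area) / area before release. We will average the triplicates, subtract each donor's vehicle mean from that donor's tofacitinib mean, and report the mean paired difference with its 95% confidence interval. The donor is the unit of replication.

If phospho-STAT3 is suppressed and the interval excludes a meaningful reduction, we will conclude that this acute response does not require tofacitinib-sensitive signaling. If suppression cannot be confirmed or the interval is wide, a negative result will be reported as inconclusive.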